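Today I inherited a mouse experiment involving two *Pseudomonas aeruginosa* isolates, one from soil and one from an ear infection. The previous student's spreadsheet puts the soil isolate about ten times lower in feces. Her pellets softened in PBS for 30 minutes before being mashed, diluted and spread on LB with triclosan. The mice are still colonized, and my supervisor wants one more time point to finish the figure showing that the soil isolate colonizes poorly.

Above all, I must plate the next PBS homogenates on Vogel–Bonner minimal agar without triclosan. Her soak can leave cells alive yet unable to form colonies on LB-triclosan. The effect depends on strain, and probably on plate density, so it could explain the entire gap, and I cannot correct her numbers.

Using LB broth throughout would also avoid it, though that is unproven for feces. Because the mouse evidence is slim, I will spread the same homogenates on her agar too, with uninoculated feces as a background control. If the gap appears only on triclosan, it comes from the assay.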